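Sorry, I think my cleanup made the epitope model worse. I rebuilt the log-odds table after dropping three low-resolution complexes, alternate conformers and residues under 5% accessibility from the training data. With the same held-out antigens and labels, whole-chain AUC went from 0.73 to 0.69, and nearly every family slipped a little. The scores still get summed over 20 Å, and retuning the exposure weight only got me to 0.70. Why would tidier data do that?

The 5% accessibility filter is the likeliest cause. With buried residues in the reference set, core amino acids get strongly negative log-odds, so summing over 20 Å measures how surface-like a region's composition is. Whole-chain AUC rewards that. Filtering leaves the much weaker contrast between epitopes and other surface. Geometric exposure does not fully replace the lost signal, which would explain why retuning barely helped, and adding a neighbour count is unlikely to close the gap either.

Restore the buried residues while keeping your other two changes, then rebuild the table and refit the exposure weight on training antigens. If AUC returns to about 0.73, keep that version. Just don't read the table as pure antibody preference, since much of it describes surface versus core.

If that doesn't help, undo the other edits separately, checking that removing alternate conformers didn't delete whole residues. Losing three complexes is less likely to hurt nearly every family.

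Compare both models on exposed residues alone, too, where either table could win. For the surface-only table, you can also try excluding buried residues from the sums, since its values were learned only from surfaces. If the models tie there, your cleanup has cost little for choosing surface mutations.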